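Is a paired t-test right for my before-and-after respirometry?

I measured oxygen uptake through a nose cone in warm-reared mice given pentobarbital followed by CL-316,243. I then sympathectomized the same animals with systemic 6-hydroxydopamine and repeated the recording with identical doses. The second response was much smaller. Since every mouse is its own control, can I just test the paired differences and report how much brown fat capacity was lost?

**Accepted answer:** Pairing cannot cancel an anesthetic effect that changes after sympathectomy. Without sympathetic support, pentobarbital probably restricts oxygen delivery, so even healthy fat can yield a weak response. That explanation is unproven, so check it in your model.

Repeat both sessions in a fresh cohort, using unanesthetized mice in metabolic cages at 33 °C. Give them 90 minutes to adjust, then saline as a handling control. After they settle, inject CL (1 mg/kg subcutaneously), record three hours, and compare sustained rises above baseline. Before claiming lost capacity, run ex vivo brown fat respirometry against vehicle-treated controls.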